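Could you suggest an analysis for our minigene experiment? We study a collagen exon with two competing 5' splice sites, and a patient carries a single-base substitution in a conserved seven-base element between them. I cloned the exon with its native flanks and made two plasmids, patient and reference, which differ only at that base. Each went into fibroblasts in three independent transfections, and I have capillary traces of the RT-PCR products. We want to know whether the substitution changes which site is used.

Compare the patient construct directly with the reference construct.

Extra baseline work is needed when an arbitrary insert is meant to represent no activity. Even a published neutral insert can contain an intronic element that suppresses the intron-proximal site, making an equally active candidate look inert. That design calls for motif screening and several unrelated controls. Your plasmids, however, differ only at the patient's base. Whatever the reference allele does to splicing is exactly the baseline you want, and nothing has to be assumed neutral.

1. Sequence both plasmids to confirm that cloning introduced no other differences.
2. Confirm the identity of both spliced products by sequencing. The proximal site lies nearer the intron and gives the longer product.
3. Check that amplification stayed in the exponential range, that no peak saturated the detector, and that reactions without reverse transcriptase are blank.
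4. For each transfection, calculate distal use as distal / (distal + proximal). Use molar amounts, correcting for product length if you detected with an intercalating dye.
5. Subtract the reference mean from the patient mean. Report this difference with its confidence interval and a two-sample t test, counting each transfection as one replicate.
6. Repeat with fresh plasmid preparations on another day to check that the difference reproduces.

A positive difference means that the substitution favors the distal site, and a negative one means that it favors the proximal site. If the difference is near zero with a narrow interval, the substitution has little effect in this reporter, although the element could be active in both alleles.

Splicing can depend on cell type and on sequence outside the cloned fragment, so examine patient RNA, if available, before extending the conclusion to the native gene.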